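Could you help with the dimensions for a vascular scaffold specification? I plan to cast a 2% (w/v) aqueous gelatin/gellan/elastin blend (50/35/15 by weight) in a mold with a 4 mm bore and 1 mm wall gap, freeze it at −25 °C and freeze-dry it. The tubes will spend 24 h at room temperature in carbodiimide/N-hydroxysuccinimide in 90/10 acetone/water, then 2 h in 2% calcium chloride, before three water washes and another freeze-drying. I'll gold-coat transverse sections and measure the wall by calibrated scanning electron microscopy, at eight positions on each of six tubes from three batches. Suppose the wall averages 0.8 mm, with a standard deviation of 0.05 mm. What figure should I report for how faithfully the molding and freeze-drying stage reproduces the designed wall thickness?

The tempting calculation is that 0.8 mm against a 1 mm gap gives 80% fidelity, or 20% shrinkage during molding and freeze-drying. That figure could be wrong despite perfect calibration and close agreement between batches, because every measured tube has also passed through cross-linking, calcium treatment, washing and a second drying. A reproducible change during those steps would leave no trace in the standard deviation.

Such a change is likely here. A 2% blend produces a sponge that is roughly 98% void, with little solid material to resist deformation. Acetone-rich solvent limits swelling and dissolution, but cross-linking can still contract the network. The aqueous baths then soften and swell the pore walls, calcium draws gellan chains together, and refreezing and drying can reshape the structure again. A change of just 0.1 mm across these steps would equal half of the apparent discrepancy, and a change of that order is entirely plausible. The first stage could have produced a 0.95 mm wall that later shrank, or a thinner wall that later swelled. Net later shrinkage seems more likely, but the final measurement cannot establish it.

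Sectioning could also compress the wall or cut it obliquely, although careful transverse freeze-fracture should keep that error smaller. The gold coating is only nanometres thick and is negligible.

No fidelity figure for the molding and freeze-drying stage can be reported from these data. The supportable statement is that the finished, cross-linked dry scaffold has a wall of 0.80 mm with a standard deviation of 0.05 mm, which is 20% below the mold gap after all processing. To obtain the stage-specific figure, tubes from each batch should be measured directly after the first freeze-drying and compared with the measured mold gap. A specification for use should also give the hydrated wall thickness.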